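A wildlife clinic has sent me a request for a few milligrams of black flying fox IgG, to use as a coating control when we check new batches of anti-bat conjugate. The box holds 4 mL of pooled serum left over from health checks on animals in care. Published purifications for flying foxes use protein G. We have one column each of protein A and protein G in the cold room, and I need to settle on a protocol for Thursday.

Can I simply follow the published work? That goes wrong when a serum result is applied to a recombinant antibody. Serum may hold several subclasses with different resin preferences, while a cloned antibody has just one. Recombinant black flying fox IgG1, for instance, can be purified on protein A, despite the preference of flying fox serum IgG for protein G. If I had been handed an expression supernatant, I would look up the construct's subclass and, for an untested Fc, examine its contact residues before choosing.

But this box contains pooled serum, and the clinic wants total IgG. The published purifications concern the same kind of material and the same goal, so they apply. Protein G it is.

I will clarify the serum, dilute it in neutral binding buffer and load below the column's capacity. After washing, I will elute at pH 2.7, neutralise straight away and exchange into PBS. The flow-through stays in the fridge until a reducing gel shows heavy and light chains near 50 and 25 kDa in the eluate.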